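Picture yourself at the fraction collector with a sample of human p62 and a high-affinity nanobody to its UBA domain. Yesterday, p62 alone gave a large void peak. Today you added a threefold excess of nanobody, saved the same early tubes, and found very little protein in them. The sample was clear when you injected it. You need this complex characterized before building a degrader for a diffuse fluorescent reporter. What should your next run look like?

Collect every fraction from the void through free nanobody, and use a separate run of p62 K7A/D69A to show you where to look. That PB1 mutant cannot assemble normally, and your missing complex may elute beside it or slightly earlier. We tend to assume that binding makes things bigger. Yet a nanobody at the UBA end can take p62 oligomers apart without any change to the PB1 sequence, removing far more mass than it adds.

Repeat with increasing nanobody, reaching an excess over subunits well above the dissociation constant, and include each protein alone. On gels, look for full-length p62 gaining in the later fractions as it leaves the void. Precipitation would lose material, and proteolysis would give fragments. Then check by negative stain that large particles become scarce.

Only one nanobody underpins this expectation, so let your own runs decide. If yours disrupts assembly, its degrader may need cargo dense enough to gather p62 together again. Your diffuse reporter would then call for a binder that preserves oligomers.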